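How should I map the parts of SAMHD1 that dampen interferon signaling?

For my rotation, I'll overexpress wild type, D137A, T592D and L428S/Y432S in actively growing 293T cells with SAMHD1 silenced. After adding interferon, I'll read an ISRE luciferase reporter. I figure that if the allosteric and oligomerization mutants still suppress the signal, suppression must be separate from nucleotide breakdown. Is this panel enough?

Every construct on your panel lowers dNTPs in that system. T592D does so about as strongly as wild type, and L428S/Y432S lowers them too. D137A gives a pool between those of wild type and empty vector, although the isolated protein reportedly has defective assembly and hydrolysis. Suppression by all four would therefore leave depletion entirely possible as the cause.

Add empty vector and D207N, a catalytic-site mutant that does not deplete. There isn't agreement across laboratories on D137A, so see what it does in your hands. Transfect the expanded panel three independent times, collecting material at 48 hours for both dATP and a SAMHD1 western. Trust the comparison only when wild type brings dATP down and D207N stays with vector. If D137A brings it down too, group it with the depleting constructs. If it stays with vector at a wild-type protein level, group it with the nondepleting ones.

Read luciferase for every construct, since pools don't predict all SAMHD1 functions. Let D207N decide whether reporter suppression needs hydrolase activity.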